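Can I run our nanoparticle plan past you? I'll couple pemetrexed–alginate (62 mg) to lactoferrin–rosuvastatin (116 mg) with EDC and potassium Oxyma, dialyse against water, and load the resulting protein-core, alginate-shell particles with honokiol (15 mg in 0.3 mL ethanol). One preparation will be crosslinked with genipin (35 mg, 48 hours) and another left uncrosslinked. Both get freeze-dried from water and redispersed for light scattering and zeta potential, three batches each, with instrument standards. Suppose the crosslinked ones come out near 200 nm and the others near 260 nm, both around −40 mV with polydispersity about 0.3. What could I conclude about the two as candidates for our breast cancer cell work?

Freeze-drying without cryoprotectant could aggregate the particles, and crosslinked ones might resist this better. However, extensive aggregation would usually give poor redispersion, sizes approaching a micrometre and much broader distributions. Sizes of 200 to 260 nm with polydispersity near 0.3 argue against that, and the charged alginate shell should help redispersion. Modest aggregation could contribute to the 60 nm gap, but the measurements describe the reconstituted material that the cells will receive, so the comparison remains useful. Sizing before drying is needed only to attribute the gap specifically to compaction by genipin.

A potential of −40 mV fits an alginate surface and good electrostatic stability in water. Salts, calcium and serum will alter that surface, so stability in culture medium needs its own check, although this is no reason to reject either preparation now.

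Both are reasonable candidates, being redispersible, strongly negative and moderately polydisperse. The crosslinked particles are about 23% smaller, consistent with a tighter structure, and are a sensible provisional favourite if that gap exceeds the batch variation. These readings do not establish better uptake or potency, so take both forward, measure their drug contents and their size and release in medium, and compare them at matched drug doses.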